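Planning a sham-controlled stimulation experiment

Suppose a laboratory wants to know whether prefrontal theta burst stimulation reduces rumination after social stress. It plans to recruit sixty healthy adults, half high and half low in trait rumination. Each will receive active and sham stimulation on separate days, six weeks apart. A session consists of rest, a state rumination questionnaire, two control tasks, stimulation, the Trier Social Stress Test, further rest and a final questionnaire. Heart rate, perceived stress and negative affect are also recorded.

Most investigators would counterbalance the order and count on a smaller but usable second response. Yet among high ruminators, reliable increases over the early baseline can go from roughly 40% to almost none. Heart rate, stress and negative affect may still rise, so they cannot verify the induction. Counterbalancing cannot restore a missing response.

1. Prefer parallel groups with one exposure. If a crossover has begun, prespecify a first-visit comparison between groups and recalculate its power.

2. For any second exposure, plan on about 2–5% reliable increases over the early baseline, allowing for zero to roughly 12%. Simulate zero and negative mean changes too.

3. Add a rumination rating immediately before the stressor. Around a third of high ruminators may finish the second visit reliably below the early baseline, but scores can fall before stress begins, hiding a rise. Retain the resting baseline and match the rest periods, since the added rating does not follow rest.

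4. Against both baselines, compute the reliable change index, (post − pre) / (SD × √(2 × (1 − r))), where SD is the baseline standard deviation and r is scale reliability. Hold the denominator constant across visits. For each visit and trait group, count values above 1.96, below −1.96 and between them. Error alone places about 2.5% in each tail.

5. Compare baselines between visits. A higher second baseline suggests that anticipation contributes to decreases.

6. Plot raw scores by visit and model treatment order. An active-minus-sham difference that changes sign with order points to a visit effect. If both baselines show near-chance increases and no mean rise at the second visit, that visit reveals little about prevention.

This guidance rests on healthy, mostly young women in one laboratory, and the pre-stress decline is unconfirmed for second visits alone. With patients, longer intervals or modified stressors, pilot both exposures and measure rumination directly.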